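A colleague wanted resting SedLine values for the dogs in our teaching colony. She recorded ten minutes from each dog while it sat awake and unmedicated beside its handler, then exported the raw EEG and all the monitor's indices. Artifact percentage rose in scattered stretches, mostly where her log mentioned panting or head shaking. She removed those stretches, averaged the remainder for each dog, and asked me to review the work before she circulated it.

A hasty average of the whole recording would have counted head shaking and muscle signals as brain activity, and she was right to remove them.

Dropping flagged stretches becomes risky when anesthesia is deep enough to cause burst suppression. SedLine sometimes labels a dog's nearly flat EEG as artifact even though nothing is moving. Exclusion can then remove the deepest periods and understate suppression.

Her dogs were awake and had received no drugs, so there was no anesthetic suppression to mislabel. Moderate artifact is expected in conscious animals, and her log supplies an ordinary explanation for it. The flags can be read as contamination.

I recommend that she go ahead with the analysis as it stands. She should apply the same exclusion rule to every dog, keep one average per animal, and calculate the colony mean and spread from those averages. The report should state the rule and how many usable minutes each dog contributed. Any dog left with very little clean signal can be recorded again once it has settled.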